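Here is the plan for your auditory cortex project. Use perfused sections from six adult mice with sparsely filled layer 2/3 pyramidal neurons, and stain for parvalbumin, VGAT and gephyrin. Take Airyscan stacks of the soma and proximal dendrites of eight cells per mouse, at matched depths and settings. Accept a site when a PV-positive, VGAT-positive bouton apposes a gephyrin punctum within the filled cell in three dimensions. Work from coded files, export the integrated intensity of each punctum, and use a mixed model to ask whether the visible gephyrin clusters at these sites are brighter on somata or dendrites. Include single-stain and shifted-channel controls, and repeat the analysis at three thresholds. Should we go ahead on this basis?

My main worry is whether brightness could reflect access to antibody. Perfusion fixation can mask gephyrin epitopes, and antibody is captured as it diffuses inward, so a deep soma could look dimmer than a dendrite rising toward the surface. But depths are matched, and proximal dendrites lie close to their somata, sharing the same fixation and incubation. Weaker staining would hide the faintest clusters and stronger staining would reveal more, which would trouble me if I were counting all synapses. My question is explicitly about visible clusters, and the three thresholds should show whether the answer hangs on the dimmest ones.

I also wonder about crowding. PV boutons are packed around somata, so I could assign a neighbor's synapse to my filled cell more often there than on a dendrite. Requiring gephyrin to lie inside the fill in three dimensions addresses that, and the shifted channels estimate the chance appositions that remain. The soma holds far more fill than a dendrite, so bleed-through could favor it, but the single-stain controls should expose that. Bleaching during long stacks seems a smaller risk, since both compartments occupy similar planes and receive similar exposure.

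Would more sampling help? Forty-eight cells should yield plenty of puncta, and doubling them would still leave me with six animals. Each cell supplies its own comparison, which cancels much of the variation between perfusions, and the mixed model accounts for cells belonging to the same mouse. I could miss a subtle difference, though I am fairly confident that a substantial, consistent one would show. Integrated intensity combines cluster size with labeling density, which suits a question about total signal per cluster.

I would go ahead as written. The plausible sources of bias are already controlled or fall outside the claim I intend to make.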